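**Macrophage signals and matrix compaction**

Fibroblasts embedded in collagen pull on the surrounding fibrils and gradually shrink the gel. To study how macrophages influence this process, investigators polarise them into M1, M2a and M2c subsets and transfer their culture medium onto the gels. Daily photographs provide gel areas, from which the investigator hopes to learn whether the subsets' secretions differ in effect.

The collection window can decide the answer. Medium from the first 24 hours contains polarising agents, and LPS/IFN-γ alters compaction by itself. Replacing that medium, however, also discards the early M1 burst of TNF-α, IL-1β and IL-18, which can make the subsets appear equivalent.

1. Collect medium at 24 hours, refeed without agents, and collect again at 48 hours, using at least three batches.
2. Measure those three cytokines, IL-8, IL-12, MCP-1, TGF-β and the polarising cytokines in both collections.
3. If the distinguishing factors fade, reconstruct each subset's mean early profile with recombinant proteins, omitting the agents.
4. Age the agents in cell-free medium for 24 hours.
5. At equal serum, treat gels with plain medium, early medium, aged agents, the reconstruction, or the reconstruction plus aged agents.
6. Calculate compaction daily for three days as 100 × (1 − area/initial area).

Compare the reconstructions alone only once restoring the agents reproduces the early medium's effect. This check matters because the supporting evidence is narrow, and reconstructions lack lipids, vesicles and unmeasured proteins.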